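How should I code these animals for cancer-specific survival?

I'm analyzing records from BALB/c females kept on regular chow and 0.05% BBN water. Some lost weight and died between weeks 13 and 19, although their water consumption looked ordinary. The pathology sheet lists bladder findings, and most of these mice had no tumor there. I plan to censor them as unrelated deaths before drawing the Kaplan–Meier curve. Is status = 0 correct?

Records like these arise when cancer grows above the bladder and only the bladder is examined. On your regimen, most BALB/c females develop renal pelvic or ureteral carcinoma by weeks 17–20, while few get bladder cancer. Invasive disease there is the likeliest cause of these common early deaths, so censoring would inflate survival. That cause needs confirming, so have both kidneys and entire ureters sectioned. Code declining mice with invasive tumors as events, and run unexamined deaths both ways. Report the chow too, because diet can change which site is affected.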